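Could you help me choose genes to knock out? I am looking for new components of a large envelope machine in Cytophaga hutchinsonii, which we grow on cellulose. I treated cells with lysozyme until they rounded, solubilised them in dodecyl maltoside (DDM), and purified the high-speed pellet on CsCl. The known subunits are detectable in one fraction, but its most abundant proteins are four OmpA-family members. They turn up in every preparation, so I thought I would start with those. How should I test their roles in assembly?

Proteins can pellet and band together because they are attached to scraps of cell wall, without belonging to the same machine. Your four candidates probably bind peptidoglycan, and lysozyme can round cells while leaving fragments undigested. That would happen just as reproducibly as a real association. Before choosing genes, remake the sample with the digestion moved to the high-speed pellet, where the wall is exposed and concentrated.

1. Lyse washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, with nuclease and protease inhibitors.
2. Clear debris at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at 140,000 × g for 40 minutes at 12 °C.
4. **Resuspend this pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Give it 15 minutes at 37 °C.**
5. **Repeat the high-speed spin**, saving the supernatant to see what was released.
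6. Take up the pellet in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Add CsCl to 30% (w/v) and spin at 215,000 × g for 17 hours in a small swinging-bucket rotor.
7. Dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, pellet and resuspend. Examine it by SDS-PAGE, negative staining and mass spectrometry.

Support for this order is qualitative and comes from one species, so process half the culture your old way. If the four proteins move into the supernatant while the known subunits still pellet, they were probably passengers on the wall. Prioritise proteins that stay with the particles, and check that those particles vanish when a known subunit is deleted. Your list may still be incomplete, because loosely bound inner-membrane partners can be lost in detergent.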